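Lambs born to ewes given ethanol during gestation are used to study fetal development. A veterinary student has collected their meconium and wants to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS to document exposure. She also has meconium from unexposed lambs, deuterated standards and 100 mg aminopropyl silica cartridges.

**1. Most people would first elute both compounds with 5% ammonium hydroxide in methanol. Why is that a poor choice?**

It recovers pure standards almost completely, but with meconium it also releases substantial interferences. Switching to 5% formic acid in methanol simply brings EtG off alongside impurities. A useful eluent must leave the matrix somewhere other than the analyte's vial.

**2. What should she do instead, and which choices matter most?**

She should mix fresh reagents by volume and homogenize 200 mg of specimen, with deuterated standards, in 0.5 mL methanol. She adds 1 mL acetonitrile and centrifuges. After conditioning a cartridge with 1 mL methanol and 1 mL of 1% aqueous formic acid, she loads the supernatant, washes with 1 mL methanol and vacuum-dries for 3 minutes.

The first decisive choice is the solvent. She collects EtS using 1 mL of ammonium hydroxide (25% stock) in **acetonitrile**, 5:95, which leaves EtG and impurities on the sorbent.

The second is acid strength. She next removes impurities with 1 mL of **1% formic acid in methanol**, follows with 1 mL methanol and discards both. After 3 minutes of drying, she collects EtG in another tube with 1 mL of **3% formic acid in methanol**.

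She evaporates the tubes individually under nitrogen at 50 °C, since mixing them wet creates ammonium formate and weakens the signal. Finally, she reconstitutes in 100 µL of 0.1% aqueous formic acid.

**3. Can she assume that this transfers to sheep?**

No, a different matrix needs its own optimization. She should spike unexposed lamb meconium and assay every fraction. EtG in the acid wash calls for a weaker or smaller wash. She should also calibrate in matrix and calculate the matrix effect as 100 × (B/A − 1), where B is the response in blank extract spiked after cleanup and A is that in solvent.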